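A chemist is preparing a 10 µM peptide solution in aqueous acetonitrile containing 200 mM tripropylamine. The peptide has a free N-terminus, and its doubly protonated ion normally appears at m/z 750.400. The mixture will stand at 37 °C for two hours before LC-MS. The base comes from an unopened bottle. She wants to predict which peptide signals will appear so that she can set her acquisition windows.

A tertiary amine cannot itself form a Schiff base, which suggests that only the original peptide will appear. But trialkylamines can carry their corresponding aldehydes, even when new or distilled, and the prediction must include them.

Begin with the supply. Aldehyde concentration equals amine concentration multiplied by aldehyde fraction. Taking a rough, indirectly estimated fraction of 0.05–0.07% for tripropylamine gives 100–140 µM propionaldehyde. That is at least ten times the peptide concentration, although it does not predict the yield.

Next, derive the mass. Propionaldehyde condenses with the N-terminal amine and loses water, so the shift is 58.042 − 18.011 = 40.031 Da, a net addition of C₃H₄. The same subtraction gives 12.000 Da for formaldehyde from trimethylamine and 26.016 Da for acetaldehyde from triethylamine. Dividing by the charge of two places her adduct near m/z 770.416. She should acquire both this and 750.400, and allow the shift as a variable N-terminal modification in searches.

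The site determines the fragments. Because b ions contain the N-terminus, they gain the mass, while y ions stay unchanged. This pattern and accurate mass confirm the assignment.

Prevention follows from the same chemistry, since an excess of another primary amine can capture the aldehyde first. She should add n-propylamine at 7–9 mol% of the tripropylamine, here 14–18 mM, and wait 20 minutes at room temperature before adding peptide. If she plans amine-reactive labeling, another base is preferable because the scavenger competes.

Finally, the explanation predicts an adduct with untreated base and none with pretreated base or without base. She should run all three, plus peptide with authentic propionaldehyde as a positive control. Headspace GC-MS can check the reagent directly. Controlled evidence covers only a few peptides at molar amine concentrations, and the reaction is reversible, so her adduct may be minor. These runs will show its abundance under her conditions.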